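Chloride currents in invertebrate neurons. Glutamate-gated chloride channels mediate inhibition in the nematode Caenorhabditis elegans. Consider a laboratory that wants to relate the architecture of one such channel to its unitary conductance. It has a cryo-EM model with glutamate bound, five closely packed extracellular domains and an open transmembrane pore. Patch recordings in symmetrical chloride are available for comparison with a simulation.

The close packing of the extracellular domains deserves attention. Ions may enter between these subunits, and an open pore conducts only what its entrances supply. Restraining the whole backbone to the deposited model preserves any constriction, which can reduce ion entry severalfold and produce false rectification. For chloride, entry from outside is recorded as outward current.

The protein should therefore relax before it is held still. Release the backbone gradually, then run about four 1 µs trajectories without voltage, retaining glutamate with weak distance restraints. Tens of nanoseconds are unlikely to suffice. Wait until domain RMSDs, pore hydration and opening radii are steady, and reject frames with collapsed pores. Choose at least two representative snapshots before calculating any current. Restrain each backbone to its snapshot at 5 kcal/mol/Å², apply 0, ±100 and ±250 mV, and fit each polarity separately.

Support for this procedure is slight and comes from cation conduction, so improvement here may be partial. To check it, simulate the deposited model alongside the snapshots and compare both slopes with the patch data.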